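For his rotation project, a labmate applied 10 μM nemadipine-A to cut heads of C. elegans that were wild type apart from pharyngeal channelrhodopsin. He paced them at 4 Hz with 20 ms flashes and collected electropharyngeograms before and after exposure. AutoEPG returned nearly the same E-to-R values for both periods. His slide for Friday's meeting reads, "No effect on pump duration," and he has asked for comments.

Hold that headline until you have measured to the end of the pump. R reports repolarization of the corpus alone. The terminal bulb finishes at the later r spike, and with that endpoint this L-type antagonist can lengthen paced wild-type pumps.

AutoEPG finds r unreliably, so pick it yourself without knowing the condition. Scan the whole gap between R and the following pump for a faint, consistent deflection of the same sign as R. Subtract the time of E from the time of r. Leave doubtful pumps blank instead of filling in R, and state what share you could score before and after the drug.

I would also repeat the recordings at 1 Hz, since pacing near 4 Hz can hide most of a duration difference. Omit five pumps at the start of every train, and test per-head changes in both directions.

Not every lab finds the same thing, so confirm with a grinder kymograph, timed from onset to peak displacement. Even a longer R-to-r would not prove that the drug acts only on the bulb.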